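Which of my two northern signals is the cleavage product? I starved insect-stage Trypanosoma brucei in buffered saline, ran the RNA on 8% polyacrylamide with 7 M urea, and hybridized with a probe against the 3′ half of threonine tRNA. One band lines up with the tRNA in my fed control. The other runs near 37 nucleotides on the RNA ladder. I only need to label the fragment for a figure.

Most people would call the faster band the shorter RNA, and here that is right. Order becomes unreliable when tRNA bands lie close together. On this gel, threonine tRNA lacking its three-nucleotide CCA tail actually runs just above the intact form, so such a doublet has to be identified by its 3′ ends. Your band at about 37 nucleotides is only half the length of a tRNA, a gap far too large for that small effect to reverse. Label it as the 3′ half, consistent with your probe, and go ahead.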